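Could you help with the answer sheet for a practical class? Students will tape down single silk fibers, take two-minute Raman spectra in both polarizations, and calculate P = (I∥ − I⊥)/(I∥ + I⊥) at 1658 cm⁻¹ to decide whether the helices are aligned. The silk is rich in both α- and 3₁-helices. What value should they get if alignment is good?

Your students will be measuring an average over two kinds of contributor, and averages lose whatever their members do in opposite directions. Antibiotic-treated bacteria show this well. Individual cells can undergo opposite spectral shifts, leaving a mean spectrum that looks almost untreated.

Here, perfectly axial α-helices should give about +0.7, and 3₁-helices about −0.7. The class will get the intensity-weighted average, which I can't predict for your silk. It could be close to zero, as probably happens through cancellation in at least one silk, and students would then answer "random" for aligned helices.

Have them record 1150–1750 cm⁻¹ and also fit 1266, 1241 and 1416 cm⁻¹, and try it yourself first. On the sheet, say that a flat amide I with clearly polarized 1266 and 1416 bands indicates oriented helices, probably of both types. Polarization at 1241 alone could come from β-sheets. Give credit for "consistent with random" only when every helical band is near zero with a small uncertainty.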